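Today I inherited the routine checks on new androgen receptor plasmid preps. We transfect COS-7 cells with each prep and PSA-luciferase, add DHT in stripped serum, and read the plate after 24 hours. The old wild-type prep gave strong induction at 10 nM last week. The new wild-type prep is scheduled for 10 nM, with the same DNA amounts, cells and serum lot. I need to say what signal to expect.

I expect about the same induction as last week. A strong result can mislead when it is scaled down to lower hormone using receptor affinity, since PSA may be almost inactive at 1 nM even though tandem-element reporters respond. Evidence for that is uneven across labs, and I would check by titration before lowering the dose. Here the concentration stays at 10 nM, with matching promoter and conditions, so the earlier result applies directly. I'll run both preps with vehicle controls and compare their fold inductions as usual.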